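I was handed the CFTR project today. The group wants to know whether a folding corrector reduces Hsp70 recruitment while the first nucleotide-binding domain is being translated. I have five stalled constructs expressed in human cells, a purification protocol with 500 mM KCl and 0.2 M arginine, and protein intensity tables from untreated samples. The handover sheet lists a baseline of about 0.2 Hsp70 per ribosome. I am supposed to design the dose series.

A dose series only makes sense if that baseline sits on CFTR. I am inclined to see it as what survived the wash, but this buffer can also pull off the 40S while leaving peptidyl-tRNA on the 60S. Bridge proteins such as eL24 may then loosen and attract Hsp70. An effective corrector would look inactive in that case, so I need to locate the chaperone first.

I will start by identifying the particle, dividing each iBAQ value by the mean for large-subunit proteins. The chain should come out close to one. If small-subunit proteins are depleted and eIF6 is present, I have free 60S with its interface uncovered.

Next I will compare the five constructs, making sure they were prepared identically and cover unfolded and folded states. Real recruitment should generally shift as sites appear and get buried. A level trace resembling that of eIF6 would implicate something they all share.

Crosslinking deserves most of my effort. I will move the complexes into HEPES with 100 mM KCl and magnesium, omitting arginine, and react them with 1 mM DSBU for an hour at 25 °C. My search database must contain every ribosomal protein and co-purifying factor as well as CFTR, or I will miss unexpected partners.

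For each link I will read both ends. Is the ribosomal residue by the tunnel exit or on the interface? Is the Hsp70 residue in the substrate-binding domain or lid, suggesting it holds that partner? I also need CFTR links to something, perhaps uL29, before their absence from Hsp70 counts.

If occupancy varies with length and Hsp70 links to CFTR, I can start dosing. If it is constant with only ribosomal contacts, I will record probable background and conclude nothing about recruitment. The exposure mechanism is an inference with little evidence behind it, and crosslinking misses contacts, so I would then test the drug using milder isolation or an in-cell readout.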